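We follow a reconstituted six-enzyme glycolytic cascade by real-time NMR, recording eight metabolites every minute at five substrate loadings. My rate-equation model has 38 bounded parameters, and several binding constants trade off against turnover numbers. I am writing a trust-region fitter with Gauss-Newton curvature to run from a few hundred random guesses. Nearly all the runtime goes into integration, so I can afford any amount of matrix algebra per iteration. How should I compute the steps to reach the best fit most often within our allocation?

Restrict each step to the plane spanned by the gradient and the Newton direction. Solving the trust-region subproblem exactly in all 38 dimensions looks like a free improvement, but it usually gives fewer successful starts per gradient evaluation. Gauss-Newton only approximates the Hessian, and the exact step probably follows its errors more faithfully.

Given gradient g, approximation B and radius Δ, proceed as follows.

1. Let v hold each parameter's distance to the finite bound that −g points toward. Form D = diag(√v), ĝ = Dg and H = DBD + diag(|g|).
2. Compute the Newton direction −H⁺ĝ by SVD-based least squares, which tolerates your redundant constants. If H is ever indefinite beyond roundoff, use the eigenvector of its most negative eigenvalue instead.
3. Orthonormalize that direction and ĝ into the columns of Q, dropping one if they are parallel.
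4. Minimize ĝᵀQq + ½qᵀQᵀHQq exactly subject to ‖q‖ ≤ Δ, and propose DQq.
5. If this crosses a bound, take the best predicted decrease among the truncated, constrained gradient and reflected steps, allowing repeated reflections. Reject any predicted increase.

Keep the bounds enzymologically plausible, because widening them usually hurts. For further gains, build a BFGS approximation alongside Gauss-Newton and switch permanently after 50 consecutive iterations with an unchanged radius. That helps modestly on average, though some models do worse.

Results differ between labs, and the explanation rests on correlations, so pilot both solvers from identical starts. Count runs ending within two negative log-likelihood units of the best pooled fit, then divide by each solver's total gradient evaluations. Read the count as well as the ratio, since quick termination can conceal lost successes. Log how often H is indefinite and how often the radius stays unchanged, meaning actual over predicted decrease lies between 0.25 and 0.75. Adopt the exact solver if it clearly wins on your NMR data.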